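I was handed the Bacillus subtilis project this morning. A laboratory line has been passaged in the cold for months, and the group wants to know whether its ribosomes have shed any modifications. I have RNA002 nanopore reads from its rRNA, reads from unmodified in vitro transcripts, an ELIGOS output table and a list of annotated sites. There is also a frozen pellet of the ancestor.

I could subtract the calls from the annotation, but that would count every modification the software cannot see as lost. What I need most is to know which individual sites give a call in the ancestor.

Could I just set aside the difficult chemical classes? No, because that would hide real losses. In E. coli, this workflow normally misses 23S m6A1618 yet calls m6A2030, so only a missing A2030 call suggests reduced methylation. I cannot borrow that map for Bacillus, and other labs' results are mixed anyway. I must check it here, by putting the ancestor through the same extraction, kit, basecaller and analysis.

I will begin with an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, then tune both on known sites in the ancestor. The odds ratio is the native error-to-correct ratio divided by that of the transcript. I will look about five nucleotides either way, since modifications disturb their neighbours. A call beside a known site does not establish a new one, even if two programs agree.

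Then I can sort the absences. If the ancestor also lacks the call, or coverage is poor, I write "undetermined". If the ancestor has it and the cold line is well covered, I write "candidate loss or reduction".

For each candidate, I will put the three error rates side by side. A transcript-like rate supports loss, an intermediate one suggests partial modification, and an ancestral one points to my threshold. These rates are only semiquantitative, so I will not convert them to percentages modified.

Finally, I will examine the responsible gene and promoter, and confirm by oligonucleotide mass spectrometry or SELECT, ideally with knockout and complemented controls. Nucleoside totals cannot locate a loss. The blind spots will need mass spectrometry, or perhaps CHEUI for any m5C.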